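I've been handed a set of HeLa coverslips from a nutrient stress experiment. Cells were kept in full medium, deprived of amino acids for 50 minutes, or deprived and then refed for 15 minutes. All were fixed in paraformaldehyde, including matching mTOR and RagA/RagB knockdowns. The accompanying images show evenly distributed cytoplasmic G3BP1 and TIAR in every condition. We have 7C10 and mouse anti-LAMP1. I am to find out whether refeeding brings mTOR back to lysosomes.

Is 7C10 sufficient for this? It would fall short if I had to map mTOR in cells containing stress granules, as after arsenite. It shows the lysosomal pool and can miss the granule pool, which then needs something like sc-1549-R on a parallel coverslip.

Here, though, both granule markers are diffuse throughout. There are no visible granules to account for, and the question concerns recruitment to lysosomes, which is exactly what 7C10 reports. I'll do the ordinary stain with that one mTOR antibody.

First I'll permeabilize with Triton, block, and incubate all the coverslips with the same mixture of 7C10 and anti-LAMP1. They are rabbit and mouse, so two secondaries will separate them. I'll add a nuclear stain and keep a coverslip without primaries to judge background.

Then I'll choose fields using LAMP1, so that mTOR brightness doesn't influence me, and acquire everything at the same unsaturated settings.

For each cell I'll build a LAMP1 mask, subtract background, and divide mean mTOR intensity in the mask by the mean in nearby cytoplasm. Lysosomes can change position with nutrient supply, so I want that ratio instead of an impression of how punctate the cells look. I'll summarize by independent experiment and compare fed, deprived and refed cells.

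If recruitment works normally, enrichment should drop on deprivation and recover on refeeding. The mTOR knockdown should weaken the puncta, confirming that they are specific. Loss of RagA and RagB should leave the staining diffuse even after amino acids return. If those controls fail, I'll check the staining and depletion before interpreting anything.

I'll write up the result as lysosomal mTOR enrichment and keep the conclusion to that pool. Everything needed is already in the lab, so I can start the primary incubation today.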